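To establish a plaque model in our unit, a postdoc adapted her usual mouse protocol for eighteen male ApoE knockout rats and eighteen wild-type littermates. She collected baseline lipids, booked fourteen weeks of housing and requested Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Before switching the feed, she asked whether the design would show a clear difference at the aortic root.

Root plaque measurements come from animals that have lived with high cholesterol for months, and these knockouts may not last two weeks. Without ApoE, lipoprotein clearance is poor, and so rich a feed can suddenly kill them all, seemingly by flooding the lungs with edema fluid. The littermates would probably finish in good health.

I recommend keeping the cohort on chow and deciding whether mild lesions at six months old would answer her question. If they would not, she should pilot something milder, perhaps a 15% fat version, in a few knockouts for no less than four weeks. That version is not guaranteed safe either. Experience differs among labs, so she needs to establish survival here, with twice-daily breathing checks and lipids at baseline, around day five and weekly. Respiratory distress requires euthanasia, while soaring lipids, edema or emboli mean abandoning the feed.

For the main experiment, she should cut ten sections about 180 µm apart through the valve and average 100 × stained plaque area / root area per rat. Chow-fed knockouts will show whether the diet adds disease.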